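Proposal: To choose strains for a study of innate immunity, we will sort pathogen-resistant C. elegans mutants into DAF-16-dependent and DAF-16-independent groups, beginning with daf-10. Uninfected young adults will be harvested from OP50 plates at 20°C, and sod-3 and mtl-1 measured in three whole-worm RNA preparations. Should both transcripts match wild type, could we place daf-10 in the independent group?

Review: This classification rests on the absence of a secondary signal. Whenever detection needs a further event, cases lacking that event get counted as inactive. A DNA-based cortisol sensor, for instance, responds only if binding also reshapes the DNA. At some temperatures it binds silently, probably because the DNA is already in that shape.

Here DAF-16 must both act and raise two chosen transcripts. In daf-10 young adults those transcripts are not raised, for reasons still unknown, yet pathogen resistance largely requires daf-16. Your first strain would be misfiled.

The DAF-16-like changes in this mutant are mostly decreases in repressed targets. Please add dod-24, dod-17 and ZK6.11, and score them apart from induced genes. Many such targets respond to pathogens or DAF-12, so hold bacterial conditions constant and resolve their regulation in daf-16 and daf-12 null backgrounds. Make the final assignment from resistance itself, measured on plates fully covered with bacteria so that poor avoidance cannot mask it, asking whether each mutation still protects a daf-16 null as much as it protects wild type.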